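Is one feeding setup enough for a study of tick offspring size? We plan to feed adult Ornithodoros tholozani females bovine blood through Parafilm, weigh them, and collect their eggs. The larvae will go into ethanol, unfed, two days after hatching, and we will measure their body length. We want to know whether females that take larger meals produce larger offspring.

Yes, one setup is enough. Membranes become a concern when larvae of this species must feed to become nymphs, because in bench experience they take blood poorly that way. Overnight immersion in blood is a workable way to provide that meal. Your larvae are preserved unfed at two days old, so their ability to feed cannot affect the lengths you measure. Only the adults need blood, and they accept it through Parafilm. Go ahead with your membrane feeds, and keep each female's offspring separate so that you can match them to her meal.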